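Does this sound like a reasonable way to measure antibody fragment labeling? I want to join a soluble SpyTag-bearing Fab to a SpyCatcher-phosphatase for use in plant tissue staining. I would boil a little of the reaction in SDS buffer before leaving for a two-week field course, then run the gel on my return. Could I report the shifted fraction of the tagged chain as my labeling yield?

A quick reading could credit your reaction with conjugate made while you were away, since both give the same band. Unpublished bench experience shows that prolonged storage after boiling inflates apparent coupling of original SpyCatcher to SpyTag norovirus-like particles. For your soluble pair it is an untested possibility. Trust a stored sample only if it matches a fresh aliquot and separately boiled partners, mixed and stored identically, form no conjugate. The easier course is to run the gel before leaving, immediately after boiling, and report conjugate divided by conjugate plus uncoupled tagged chain.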